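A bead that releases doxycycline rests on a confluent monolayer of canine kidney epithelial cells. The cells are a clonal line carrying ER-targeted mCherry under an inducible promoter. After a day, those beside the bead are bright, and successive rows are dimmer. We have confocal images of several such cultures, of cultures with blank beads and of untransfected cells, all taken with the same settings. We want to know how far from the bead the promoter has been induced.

The measured intensity of a cell can be written as

I = B + L + M,

where B is background, L is reporter made locally and M is reporter received from neighbors. Reading intensity as expression requires M to be negligible.

That requirement can fail in plants. An ER-targeted construct can yield some free mCherry, which moves through plasmodesmata and fills the nuclei and cytoplasm of neighboring cells. The resulting halo resembles weak expression, so only cells with ER signal can be counted with confidence.

These, however, are animal cells, which have no plasmodesmata. Their gap junctions pass molecules up to roughly 1 kDa, far below the 27 kDa of mCherry. Any free reporter stays in the cell that made it. We can therefore drop M, leaving L = I − B, and the ordinary intensity analysis follows.

1. Confirm that the images are unsaturated, since clipped values would flatten the profile near the bead.
2. Outline each cell and measure its mean intensity in a consistent focal plane. Stay slightly inside the outline to limit light from adjacent cells.
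3. Estimate B from the untransfected cells and subtract it from every measurement.
4. Measure the blank-bead cultures in the same way. Their mean, L0, represents basal expression, so the induced signal is L − L0.
5. Choose a threshold from the spread of the blank-bead cells, such as their 99th percentile, and call cells above it induced.
6. Group cells by distance from the bead's edge. Plot the mean induced signal and the fraction of induced cells for each group.
7. For each culture, find the distance at which that fraction returns to the control level. Report the mean and spread across cultures.

This distance is the range of detectable induction over the day. The dim rows above threshold count as weakly expressing cells.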